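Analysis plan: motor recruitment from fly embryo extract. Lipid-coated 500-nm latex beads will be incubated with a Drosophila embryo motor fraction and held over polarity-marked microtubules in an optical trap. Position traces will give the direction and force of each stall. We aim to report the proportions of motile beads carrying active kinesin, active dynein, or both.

The unit of analysis will be the placement. Stalls within one placement sample the same small patch of bead, so even twenty in one direction cannot exclude an opposing motor elsewhere. After recording several stalls, we will lift the bead clear, switch the trap off briefly so it tumbles, recapture it, and retest it on the same microtubule. Clear stalls in each direction will establish "both." A single-motor call will require six agreeing active placements if directions are equally common, and fourteen if they split 80:20. Beads tested once will receive only a direction.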